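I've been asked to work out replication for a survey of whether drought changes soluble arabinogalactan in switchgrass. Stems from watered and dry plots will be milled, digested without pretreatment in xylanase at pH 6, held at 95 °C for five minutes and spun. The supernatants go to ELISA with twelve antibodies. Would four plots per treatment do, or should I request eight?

Before estimating variance, I should ask what reaches the plate. Every sample gets heated for convenience and then stands in for the original. Components differ in what they tolerate, so such a step can leave a plausible sample dominated by its toughest members. I remember that heat-inactivated serum still gives cultures containing the signalling protein Wnt3a, but less is bound to its carrier, probably because the carrier is damaged.

Here my target is the vulnerable part. Heat-stopping raw grass digests can remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably because attached proteins precipitate. Both treatments could read low and alike, and eight plots would only make me more confident that drought does nothing.

So I'll pilot with five minutes on ice, a 15-minute spin at 4,000 × g and 4 °C, a low-binding 0.2 µm filter, and snap-frozen aliquots at −80 °C. Unheated pilot variance will set the plot number. I'll also run heated and unheated no-enzyme controls, and allow heat only for antibodies where they agree within replicate variation.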